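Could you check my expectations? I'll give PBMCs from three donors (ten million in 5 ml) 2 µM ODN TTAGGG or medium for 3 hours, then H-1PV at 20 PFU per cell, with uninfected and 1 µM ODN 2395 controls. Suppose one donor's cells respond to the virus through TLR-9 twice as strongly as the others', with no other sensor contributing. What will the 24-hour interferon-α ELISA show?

In PBMCs, interferon-α made through TLR-9 comes mainly from plasmacytoid dendritic cells. Ten million PBMCs should contain a few tens of thousands of them, roughly, which is normally enough for an ELISA. They can sense incoming viral DNA in endosomes without productive infection, and 24 hours allows the cytokine to accumulate.

ODN TTAGGG antagonises TLR-9, and 2 µM given 3 hours ahead is a reasonable blocking treatment, with the oligo left in during infection. That is 10 nmol per culture against 200 million PFU, so it will vastly outnumber viral genomes even allowing for many noninfectious particles.

I do wonder about its selectivity, since it can also inhibit cGAS and AIM2. That would matter if you were using the drop to identify an unknown sensor. But you've specified that only TLR-9 contributes, so there is no second route whose inhibition could alter the pattern.

I'd therefore expect uninfected cultures to sit at or near the detection limit, and ODN 2395 to induce clear interferon-α in all three donors, though not necessarily in the same ratio as the virus. With H-1PV alone, your strong responder should give about twice the concentration of the other two, with samples diluted into the standard range. ODN TTAGGG should bring all three down sharply towards background, with the largest absolute drop in that donor and a broadly similar percentage inhibition in each.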